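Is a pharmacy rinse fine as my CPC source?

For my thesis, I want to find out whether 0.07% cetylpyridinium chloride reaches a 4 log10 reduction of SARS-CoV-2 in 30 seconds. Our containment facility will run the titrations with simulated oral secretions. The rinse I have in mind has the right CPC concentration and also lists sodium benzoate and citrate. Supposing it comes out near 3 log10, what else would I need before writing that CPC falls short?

Most people would first run more replicates of the rinse, but that only sharpens a number belonging to the whole recipe. Your bottle contains benzoate, which reduces CPC's killing of this virus in vitro. Such a rinse can stall around 3 log10 even though 0.07% CPC by itself clears 5 in the same half minute. You would be failing a compound that passes.

Ask the facility for four treatments plus the untreated control: pure 0.07% CPC, that solution with benzoate, that solution with citrate, and the rinse. Use the bottle's additive concentrations, and keep pH, secretions and timing identical. The first treatment answers your thesis question, while the next two locate the interference.

Expect benzoate to cost you activity. Citric acid does not do so once pH is adjusted. Should pure CPC and a mixture both hit the assay floor, repeat that pair more dilute.

Don't claim that benzoate explains the entire gap, as that is unproven. Base your verdict on the pure CPC treatment.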